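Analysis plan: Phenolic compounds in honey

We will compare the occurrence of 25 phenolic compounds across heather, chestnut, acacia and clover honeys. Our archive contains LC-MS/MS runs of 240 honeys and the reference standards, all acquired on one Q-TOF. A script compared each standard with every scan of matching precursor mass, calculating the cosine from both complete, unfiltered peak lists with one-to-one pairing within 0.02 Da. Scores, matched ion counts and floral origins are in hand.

The scores in this table already come from complete peak lists. Repository searches can overcount when a fast index compares simplified spectra and overlooks conflicting peaks, and their hits then need rescoring against the original scans. Here every unmatched peak has already contributed to the cosine's denominator. Recalculation would return the same values, so we will use the scores as reported.

We will select matches with a cosine above 0.7 and at least three matched ions. Mirror plots near the threshold will guide any adjustment, and compounds giving only two fragments will be assessed individually.

We will then attach floral origin and count each honey once per compound, however many scans matched. Results will be expressed as the proportion of positive honeys in each floral group.

Assignments will be described as putative, since phenolic isomers can fragment alike. Those central to our conclusions will be verified against standards run under the same conditions, with retention times agreeing within 0.1 minutes. Compounds without a match will be recorded as not detected.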